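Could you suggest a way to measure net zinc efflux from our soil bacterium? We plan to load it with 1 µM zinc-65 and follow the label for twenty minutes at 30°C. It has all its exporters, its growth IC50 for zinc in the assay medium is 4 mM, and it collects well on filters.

You can forget radioactive decay, since twenty minutes is nothing against a half-life of months.

You will need a chase of unlabeled zinc, which means applying something active to the living process you want to measure. Such additions can move the baseline if they are strong enough to disturb the cells. Bafilomycin, used to measure cellular recycling, itself raises a signal that starts recycling, probably through oxidative stress.

A zinc chase can likewise overload cells and slow label loss, but that requires influx to outrun export, a risk near the inhibitory concentration. An ordinary 100 µM chase is only a fortieth of your IC50, in a strain with its exporters intact.

So use the ordinary method. Add 100 µM unlabeled zinc, a hundredfold excess over tracer, and filter samples at intervals alongside an unchased control. Fit C(t) = C0 × exp(−kt), and report k × C0 as the initial net rate.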